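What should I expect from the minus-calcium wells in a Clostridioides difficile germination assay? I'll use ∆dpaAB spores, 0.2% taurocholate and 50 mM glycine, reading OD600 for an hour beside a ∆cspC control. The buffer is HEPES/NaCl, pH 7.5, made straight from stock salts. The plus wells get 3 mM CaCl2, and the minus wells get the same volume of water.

Best answer: A "minus" condition can exaggerate a factor's importance if it breaks something else too. Scrambling a model neural network's wiring, for example, probably unsettles its activity besides erasing what it learned.

For your spores, that would take depletion. EGTA inhibits at micromolar doses, probably by removing a calcium cofactor, and so makes the co-germinant signal look essential. Your wells just get water in ordinary buffer, so the trace stays.

Run it as written. Expect OD600 to fall by about 10–15%, and faster with calcium. Full germination of these spores gives only about 35%, so read a modest fall beyond ∆cspC as germination without the calcium signal.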